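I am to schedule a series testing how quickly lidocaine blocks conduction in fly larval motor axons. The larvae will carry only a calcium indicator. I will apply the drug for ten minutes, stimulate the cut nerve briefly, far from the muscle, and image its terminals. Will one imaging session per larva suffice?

I would be judging spikes by something they cause, and another cause could hide their loss. Golgi export can look normal without proper sorting, because tubules remove the cargo anyway.

For that, I would need a second way of producing the signal. Kenyon cells expressing the channel NaChBac for four days show normal axonal calcium with hardly any spikes, probably through slow depolarisations and compensation. My axons have no added channel, and a brief, distant stimulus reaches their terminals only as a propagated spike. Once conduction fails, the evoked signal must go too.

One session per larva will do. I'll record a baseline, add the drug, and time the disappearance of responses, counting each larva as one replicate.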